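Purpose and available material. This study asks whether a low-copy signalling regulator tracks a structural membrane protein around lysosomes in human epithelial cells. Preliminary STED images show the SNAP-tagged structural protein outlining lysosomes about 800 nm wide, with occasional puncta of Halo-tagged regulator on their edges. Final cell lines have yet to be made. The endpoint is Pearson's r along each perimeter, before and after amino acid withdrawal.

The final lines will carry Halo on the structural protein for STED, since Halo generally labels more densely than SNAP, and GFP on the regulator for confocal imaging. Occasional STED puncta establish location, but their profile mostly records which molecules happened to be detected, biasing r towards zero. We will acquire GFP first, check registration, and correlate both intensities along the STED contour, interpreting results at confocal resolution. Because support for GFP comes from signal quality alone, we will first verify reproducible profiles in the condition with least regulator.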